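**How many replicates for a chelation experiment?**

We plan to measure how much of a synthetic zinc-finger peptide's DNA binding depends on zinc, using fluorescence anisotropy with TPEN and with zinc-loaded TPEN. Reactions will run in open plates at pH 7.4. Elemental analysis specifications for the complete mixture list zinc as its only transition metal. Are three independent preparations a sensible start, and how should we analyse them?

**Best answer**

Replication helps only if the difference you calculate belongs to the intended target. When a reagent also removes a second contributor, both end up in that difference. In aerated cells TPEN captures copper, and zinc loading prevents the capture, so a copper effect can pass for a zinc effect.

For that to happen, there must be another metal to remove. Your defined mixture contains none, so the ordinary interpretation holds.

Start with three preparations, each including vehicle, excess TPEN and equimolar zinc–TPEN. Let binding equilibrate, subtract the free-DNA baseline, and calculate the fractional loss within each preparation. Report the mean and spread as zinc-dependent binding, provided that loaded TPEN matches vehicle.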